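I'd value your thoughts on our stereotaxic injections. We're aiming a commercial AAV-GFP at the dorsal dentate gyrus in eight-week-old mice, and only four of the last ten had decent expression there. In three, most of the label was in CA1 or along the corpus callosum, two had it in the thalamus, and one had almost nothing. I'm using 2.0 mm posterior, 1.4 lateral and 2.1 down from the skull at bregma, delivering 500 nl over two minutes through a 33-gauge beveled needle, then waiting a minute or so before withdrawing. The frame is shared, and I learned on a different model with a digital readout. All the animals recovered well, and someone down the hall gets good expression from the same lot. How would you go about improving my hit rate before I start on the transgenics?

Your misses fall both above and below the dentate, so my best bet is inconsistent head leveling or depth measurement. The coordinates are reasonable and the virus works, so I'd keep both and check these in order:

- Level every skull. Seat the ear bars so the head cannot wobble, then bring bregma and lambda within 0.05 mm in height. Do the same for points 2 mm either side of the midline, and find bregma again.
- Check your scale reading and the frame. If this one has verniers, a misreading could easily explain your misses. Write down start and target values, have a regular user read them independently, and check for play in the arm and holder each session.
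- Zero consistently. Touch the tip to the skull at bregma under magnification, and zero again after any needle adjustment. The opening of a long bevel sits a few hundred micrometers above the tip, so use a short bevel or blunt needle and nick the dura first.
- Reduce backflow, which could also explain the CA1 and callosal label. Inject about 300 nl at 100 nl per minute, wait five to ten minutes, and withdraw over a minute or two.
- Confirm flow by expelling a small droplet before and after each injection. The nearly blank brain was probably a clog or air bubble.

Look at the tracks in your existing sections first. A track ending in the dentate with label above it indicates reflux, whereas one ending in CA1 or thalamus indicates a positioning error.

Then inject dye bilaterally in three or four fresh cadavers of the same age and section them that day. Adjust coordinates, by 0.1 to 0.2 mm, only once the misses are consistent. If they still scatter, ask your colleague to inject on your frame, which separates equipment from technique. Finish with four live wild types injected bilaterally with AAV, checked at two to three weeks, and start the transgenics when about seven of eight sides hit.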